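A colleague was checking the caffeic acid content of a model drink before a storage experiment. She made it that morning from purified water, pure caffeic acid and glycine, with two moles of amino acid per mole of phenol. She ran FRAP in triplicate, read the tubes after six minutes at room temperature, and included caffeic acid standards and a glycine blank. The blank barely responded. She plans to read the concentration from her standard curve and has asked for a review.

Her plan is sound. A quiet blank can be misleading when the second ingredient is a small thiol, such as cysteine or glutathione. A thiol gives little FRAP color alone, yet at twofold molar excess it can roughly double a phenol's signal, and cysteine with caffeic acid can approach five times the summed readings. Subtracting a blank cannot remove an excess that appears only in the mixture. Such samples need mercury(II) masking to measure the phenolics, or CUPRAC for an additive total.

Her amino acid, however, is glycine, which has no thiol group. She made the drink from pure ingredients, so there is no unknown source of thiols either. The cause of that bias is absent, and mercury would add toxic waste with nothing to mask.

She should subtract the blank, confirm that the readings fall within the linear range of her standards, convert them to caffeic acid concentrations and multiply by any dilution factor. She can then report the mean and spread, along with the reading time and temperature.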